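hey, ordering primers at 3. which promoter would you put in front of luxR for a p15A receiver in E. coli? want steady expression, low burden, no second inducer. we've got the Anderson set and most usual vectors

I'd use J23105 with the B0034 RBS. It's roughly a quarter of the strength of J23100, which on p15A should give enough LuxR for a good response with little burden.

If you can afford two more oligos, order J23106 and J23114 versions with the same reverse primer. J23106 is about twice as strong and is the better choice if sensitivity to low AHL matters most. J23114 is about half as strong or a little less, and is worth trying if you see leak or slow growth. I'd skip Plac and Ptet, since their output depends on whether the host carries the repressor. I'd also skip J23101, J23102 and J23104, which are stronger than you need and may be repressed by LuxR once you add AHL.

Before you order:

1. Put the promoter in a primer tail, as it's only 35 bp. If adding the RBS and assembly overlap takes you much past 60 nt, split the addition between the insert and backbone primers, or use a template that already has the RBS on luxR.
2. Keep about 20 nt of annealing sequence, with a Tm near 60 °C calculated without the tail.
3. Preserve the usual 6 to 8 bases between the RBS and start codon, since spacing strongly affects translation.
4. Point luxR away from Plux and follow it with a strong terminator such as B0015, so readthrough doesn't raise your background. Use a different terminator if the reporter already has that one, to avoid recombination.
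5. Check your enzymes if you're cloning by restriction, because these Anderson promoters contain NheI sites.

Sequence across the promoter in your clones, since the variants differ by only a few bases. Then run a no-AHL control and tenfold steps of 3-oxo-C6-HSL from 0.1 nM to 10 µM, and keep the weakest promoter that gives you the sensitivity and full output you need.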